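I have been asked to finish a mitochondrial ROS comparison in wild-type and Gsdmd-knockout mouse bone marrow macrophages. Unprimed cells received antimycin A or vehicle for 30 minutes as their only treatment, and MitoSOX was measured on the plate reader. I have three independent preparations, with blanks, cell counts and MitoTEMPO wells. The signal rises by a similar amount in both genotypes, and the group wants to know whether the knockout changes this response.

I should analyze these plates in the ordinary way. I will subtract the blanks, divide each antimycin reading by the vehicle reading for its genotype, and compare those fold changes across preparations.

Similar readings from these two genotypes would worry me after inflammasome activation. Wild-type cells then rupture and drop out of the well total while knockouts remain, which can conceal stronger wild-type ROS. For that experiment I would run wells with and without 5 mM glycine, which prevents rupture but leaves GSDMD pores working, and confirm that it equalized lactate dehydrogenase release.

These cells, however, were unprimed and saw only a brief pulse of a respiratory inhibitor. That treatment should not send either genotype into pyroptosis, so glycine would have no rupture to prevent.

My remaining checks are routine: the counts should be comparable, and MitoTEMPO should reduce the response. If both hold and the fold changes agree, I will report no detectable effect of the knockout on antimycin-induced ROS at 30 minutes, with a confidence interval.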